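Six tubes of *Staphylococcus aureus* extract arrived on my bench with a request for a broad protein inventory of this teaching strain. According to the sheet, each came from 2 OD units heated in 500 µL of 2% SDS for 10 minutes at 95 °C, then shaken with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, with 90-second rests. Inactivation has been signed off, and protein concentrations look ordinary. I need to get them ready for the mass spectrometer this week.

Most people would remove the detergent, digest the extracts and run them, and that is the right course here.

I would worry if these cells had received only a short treatment with neat trifluoroacetic acid. With *S. aureus*, that can leave dead cells and a respectable protein reading while delivering far fewer identifiable peptides. However, the sheet describes a full round of bead-beating, which is the preparation I would have chosen. That step matters much more than the buffer, so I have no reason to request new pellets or compare extraction methods.

My steps are as follows.

1. I will spin the tubes at 10,000 × g for 5 minutes and collect the supernatants, leaving silica and debris behind.
2. I will combine 20 µg of protein from each with 150 µg of magnetic SP3 beads and bring the mixture to 70% ethanol to bind the protein.
3. I will wash three times with 80% ethanol and once with acetonitrile. This removes the SDS, which would interfere with both trypsin and the LC-MS analysis.
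4. After reduction and alkylation, I will digest overnight at 37 °C with trypsin at 1:50, which is 0.4 µg per sample.
5. I will recover the peptides and inject the same amount from every sample under one acquisition method.
6. I will search against the strain's protein database and calculate coverage as the number of proteins with at least two peptides divided by the number of protein-coding genes.

Single runs often reach roughly a third to a half of the predicted proteome, so a result around there would be unsurprising. I will record missed cleavages and agreement between replicates as routine quality control, then send the inventory. The clean-up can start this afternoon.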